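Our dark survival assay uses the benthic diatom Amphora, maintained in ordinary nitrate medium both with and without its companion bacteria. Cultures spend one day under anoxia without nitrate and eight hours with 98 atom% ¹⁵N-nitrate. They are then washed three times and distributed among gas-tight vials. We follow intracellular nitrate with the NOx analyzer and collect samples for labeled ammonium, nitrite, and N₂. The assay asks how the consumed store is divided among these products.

1. Reserve at least three portions of washed cells from every batch when the vials are sealed. The whole budget depends on these samples. Starvation can leave enough old nitrate to make the reloaded store only about half labeled, and washing cannot remove it.

2. Freeze and thaw the portions several times to release their contents. Subtract the nitrate in adhering liquid, because it was never part of the store.

3. Split each extract, and run one part on the NOx analyzer. This gives total nitrate regardless of isotope.

4. Clear the other part of nitrite, which would otherwise be counted as nitrate. Reduce its nitrate to nitrite with cadmium, generate N₂ with sulfamic acid, and quantify the label by isotope ratio mass spectrometry.

5. Record f = ¹⁵N-nitrate / total nitrate. Never substitute the value on the tracer bottle or one from another culture, because emptying times vary and the available estimates are sparse.

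6. Compute yield = increase in product excess ¹⁵N / (f × decline in total stored nitrate). For gas, use excess ²⁹N₂ plus twice excess ³⁰N₂. With a half-labeled store, omitting f hides half of every product. Include the uncertainty of f in each yield.

7. Establish that no external nitrate was taken up, or determine f at later harvests too. A single value serves only while the store's composition stays the same.

8. Total the three corrected yields. Products should accumulate as nitrate declines, and a sum significantly beyond 100% means that the measurements need rechecking.

9. Consider leakage or assimilation only for what now remains. Bacteria can divert much of the store to nitrite and N₂, so measure those products directly instead of inferring them from low ammonium.

10. If the isotope assay was skipped, run it on frozen time-zero cells. If none exist, present the tracer-based yields as lower limits, recalculate them over a plausible range of f, and name unlabeled product as the first candidate for any gap.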